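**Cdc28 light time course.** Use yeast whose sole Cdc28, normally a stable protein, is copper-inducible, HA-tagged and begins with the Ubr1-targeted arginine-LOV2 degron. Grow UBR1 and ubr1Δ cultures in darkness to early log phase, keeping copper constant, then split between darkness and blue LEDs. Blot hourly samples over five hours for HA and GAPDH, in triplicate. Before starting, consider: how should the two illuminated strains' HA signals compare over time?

Let's follow one Cdc28 molecule. In darkness, its LOV2 domain folds around flavin and keeps the N-terminal arginine poorly accessible. Under blue light, the domain loosens and Ubr1 can recognise that arginine. LOV2 relaxes within roughly a minute, but continuous illumination keeps reactivating it, and an early log culture shades itself very little.

Could the tag catch only chains still being translated, sparing the existing pool? We would then see a slow decline by dilution, roughly halving every doubling. However, light sensing requires a folded, flavin-loaded domain, which mature molecules have, and Ubr1 readily acts on finished proteins with exposed N-termini. We have little reason to expect that pool to be protected.

Now let's follow the cell. As Cdc28 falls, division stalls, but the cell keeps enlarging and making protein. Copper maintains Cdc28 synthesis, so we expect a low plateau, and GAPDH should remain a reasonable reference over five hours. Harvesting in dim light will not restore protein already destroyed, and a few minutes of new synthesis adds little.

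We should therefore see HA relative to GAPDH fall markedly in illuminated UBR1 cells, probably within the first hour or two, and remain low. In illuminated ubr1Δ cells it should stay roughly constant, as it should in both dark cultures. The ubr1Δ strain may start higher if the degron leaks in darkness, so we compare each strain with its own starting level and dark control. That divergence would show light-induced, Ubr1-dependent loss of Cdc28.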